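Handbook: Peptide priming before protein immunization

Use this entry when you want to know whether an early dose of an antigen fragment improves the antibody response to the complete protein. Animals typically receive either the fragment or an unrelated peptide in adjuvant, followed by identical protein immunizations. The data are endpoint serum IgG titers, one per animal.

1. Include a concurrent group primed with adjuvant alone, because an unrelated peptide can cut later titers about threefold and mimic a benefit.
2. Keep that group even if homology searches and priming-only pilots are negative, because a suppressive peptide can pass both. How often this happens is unknown.
3. Compare log10 titers by ANOVA with Tukey intervals, which cover all three comparisons.
4. Claim enhancement only if the fragment beats both other groups. If it matches adjuvant alone while the unrelated group falls below, report suppression, because the control is what moved.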